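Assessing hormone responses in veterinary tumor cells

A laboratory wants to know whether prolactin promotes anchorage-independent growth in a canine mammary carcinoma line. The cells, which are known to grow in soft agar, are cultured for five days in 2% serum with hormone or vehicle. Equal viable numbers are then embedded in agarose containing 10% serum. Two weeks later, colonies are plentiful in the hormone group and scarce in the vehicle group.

This comparison cannot establish that the hormone has conferred a new ability. Cells carry their recent culture history into the gel, and several days of reduced serum can leave a competent line almost unable to form colonies, even with full serum around it. The effect is known from one human line, so its relevance to canine cells must be tested.

Prepare four cultures, comprising vehicle and hormone in 2% serum and the same pair in 10%. Maintain those concentrations from seeding. Harvest all four identically into 10% serum, plate equal viable numbers in triplicate, and score after 10 to 20 days. Divide colonies by viable cells plated, then subtract vehicle efficiency from hormone efficiency at each concentration.

Examine the full-serum vehicle wells first. Growth there, with little from viable low-serum vehicle cells, shows that preculture lowered the baseline. If neither grows, check viability, the gel, and the line. A hormone group that exceeds only the low-serum control may reflect preserved or restored competence, whereas increases at both concentrations support a broader gain.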